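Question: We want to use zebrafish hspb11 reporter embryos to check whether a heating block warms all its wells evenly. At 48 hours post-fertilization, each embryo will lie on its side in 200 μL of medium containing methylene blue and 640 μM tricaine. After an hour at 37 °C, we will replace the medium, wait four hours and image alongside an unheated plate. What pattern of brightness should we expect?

Best answer: You are treating a living response as a gauge while giving all the animals something that changes their physiology. Whatever is added to make observation easier can shift the quantity observed, often with nothing looking wrong. Fly researchers meet this with the actin label GMA-GFP, which gives normal-looking pictures of migrating fat cells yet alters their speed, for unknown reasons.

In your plate the addition is the anesthetic, and what it changes is muscle activity. Any part of the signal that relies on movement will be lost, so a properly heated well could look cold. You might condemn a good block, or take uniform dimness for uniform heating.

For this reporter, expect heated wells to look like unheated ones. Warming probably induces it by driving muscle harder, and your dose of tricaine, present only for that hour, prevents the rise. Changing the medium afterwards comes too late.

Heat the embryos without anesthetic, in wells that let them twitch, and add tricaine just before imaging 4–5 hours later. Use 20–30 embryos for each region of the block and divide their mean trunk fluorescence by that of unheated embryos, also kept drug-free until readout.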